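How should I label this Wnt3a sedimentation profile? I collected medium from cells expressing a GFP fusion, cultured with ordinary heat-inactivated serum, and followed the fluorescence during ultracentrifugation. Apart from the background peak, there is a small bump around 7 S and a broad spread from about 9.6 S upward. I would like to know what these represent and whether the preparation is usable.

Your serum was heat-inactivated, and treatment at 56 °C impairs formation of the Wnt3a–afamin complex. That makes a small 7 S peak expected. The spread represents high-molecular-weight Wnt3a, which contributes roughly half the signal even with intact afamin. Calling it dead aggregate would be premature, as it appears active and can be dissociated by Wnt-binding proteins.

Condition fresh media using one serum lot unheated, heated, and heated with added afamin. Compare the 7 S area fractions, looking for rescue by afamin, and judge usability from reporter activity per background-subtracted fluorescence.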